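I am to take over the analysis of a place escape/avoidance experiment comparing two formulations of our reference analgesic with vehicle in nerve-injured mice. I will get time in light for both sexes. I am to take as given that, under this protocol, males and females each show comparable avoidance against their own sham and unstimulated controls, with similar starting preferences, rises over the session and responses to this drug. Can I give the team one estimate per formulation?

What would make a single estimate misleading? It could mislead if one sex had no measurable avoidance to begin with. Nerve-injured C57BL/6J females tested with a 1 g filament can show no detectable move toward the light while the males climb, and averaging those groups could water down an analgesic's effect.

My starting conditions exclude that. Each sex avoids stimulation relative to its own controls, so each has a response for the drug to reduce. The unstimulated comparison also means I am not relying on a drift that habituation alone might produce. Since starting preferences, rises and drug responses are alike too, the average will describe both sexes fairly.

I can therefore do the ordinary thing. I will fit percent time in light against treatment, with sex as a blocking factor and the mouse as the unit. I will mark sex on the individual points, as I normally do. The team will get a pooled difference from vehicle for each formulation and the direct contrast between formulations, all with confidence intervals.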